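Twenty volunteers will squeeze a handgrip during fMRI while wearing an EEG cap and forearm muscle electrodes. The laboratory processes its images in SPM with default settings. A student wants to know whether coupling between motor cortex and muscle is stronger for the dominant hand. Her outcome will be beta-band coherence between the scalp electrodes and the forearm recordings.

**When can EEG-fMRI make active cortex seem silent?**

It happens when a patch appears so dark in the functional images that SPM masks it out. That cortex is never tested, so image analyses need a check of masks and mean images first.

**Could that affect this student's outcome?**

No. Her coherence values come entirely from electrical recordings, and the fMRI mask never enters their calculation.

**How should she proceed?**

She has no need to rescale images. She should remove scanner and pulse artefacts as usual, calculate coherence and compare the two hands.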